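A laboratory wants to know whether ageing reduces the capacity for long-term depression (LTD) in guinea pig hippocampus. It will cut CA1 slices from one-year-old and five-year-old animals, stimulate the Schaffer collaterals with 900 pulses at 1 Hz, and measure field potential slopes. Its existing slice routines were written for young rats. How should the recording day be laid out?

Both the species and the age are unfamiliar, and the only timetable to hand comes from a robust preparation. Such timetables tend to end before slower cases have begun to respond, so that postponement is recorded as absence. Brain slices used to study prion disease illustrate this. Those from ordinary mice lose neurons months later than those overproducing prion protein, and look spared if examined on the faster schedule.

Here the young rat supplies the schedule, and the old guinea pig may be the one that misses it. Its LTD would be underestimated, and ageing blamed for a loss.

Rats themselves give grounds for concern. Their CA1 slices need hours after dissection to express full 1 Hz LTD, and aged slices need longer, so matching rest times can still produce a temporary age deficit. The guinea pig's timing has to be measured. Log dissection as time zero, hold slices at 28–30°C, and plan trains at 5–7 hours, alternating which age goes first. In a pilot, also test slices at 3–5 hours and after seven. Fix the final window only where further waiting adds no LTD at either age.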